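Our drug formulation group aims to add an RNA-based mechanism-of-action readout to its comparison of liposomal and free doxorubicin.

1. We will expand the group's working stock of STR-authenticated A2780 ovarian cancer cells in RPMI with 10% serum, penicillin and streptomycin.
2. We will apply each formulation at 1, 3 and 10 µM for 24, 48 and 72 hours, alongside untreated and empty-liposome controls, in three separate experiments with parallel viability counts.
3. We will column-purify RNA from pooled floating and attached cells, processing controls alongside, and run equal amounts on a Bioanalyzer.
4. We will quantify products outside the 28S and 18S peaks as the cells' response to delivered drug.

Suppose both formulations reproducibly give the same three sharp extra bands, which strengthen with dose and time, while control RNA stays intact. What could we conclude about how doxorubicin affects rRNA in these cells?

A Bioanalyzer reports the sizes of RNA molecules without identifying them, yet step 4 treats everything outside two peaks as the cells' response to drug.

Handling damage seems unlikely to me, because it tends to produce a smear and should also affect controls processed alongside. Empty liposomes exclude the lipid alone, and pooling floating with attached cells avoids losing the dying population. Three sharp, reproducible bands would therefore suggest real, discrete RNA species associated with treatment.

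They could well be human rRNA fragments. However, I expect 1 to 10 µM doxorubicin to kill many A2780 cells over these times, and nucleases activated in dying cells can cut ribosomes at a few exposed sites. Both formulations would then give the same bands without the drug acting on rRNA directly. Viability counts could show that cleavage accompanies death, but not which causes which.

I also see nothing establishing that the RNA or the nuclease is human. STR authentication confirms the cell line but does not detect mycoplasma, which routinely survives penicillin and streptomycin without clouding the medium. Mycoplasma brings its own 16S and 23S rRNA, along with nucleases that could reach host ribosomes as cells become damaged. Clean controls argue against a heavy infection, but they do not exclude one whose effects appear only during killing. As host RNA is lost, loading equal amounts could also enrich bacterial RNA. Either effect could strengthen with dose and time, and would recur in three experiments drawn from the same stock.

I think cleavage accompanying cell death is the likelier explanation, but I am only moderately sure. The result as outlined would support only the statement that both formulations produce the same treatment-dependent RNA pattern in this culture. It would not establish how doxorubicin affects rRNA.

Before adopting the readout, I would test the working stock for mycoplasma by PCR, replacing it if positive, and identify the bands on a northern blot with probes specific for human 28S and 18S rRNA. If they persist in clean cells and prove human, I would report them as rRNA cleavage associated with doxorubicin toxicity, leaving the mechanism open.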